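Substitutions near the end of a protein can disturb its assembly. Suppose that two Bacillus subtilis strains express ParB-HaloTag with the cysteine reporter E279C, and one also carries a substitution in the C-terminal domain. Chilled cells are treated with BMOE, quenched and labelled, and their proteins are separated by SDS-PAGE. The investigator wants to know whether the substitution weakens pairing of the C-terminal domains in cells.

Dimer bands mislead when a cross-link at the N-terminal gate is taken as a measure of chromosome loading, since bound ParB is often open and hydrolysis mutants can close off DNA. Here the cysteine lies at the C-terminal interface, which stays paired whether the gate is open or shut, and that interface is the subject of the question. The ordinary analysis therefore applies. Divide dimer signal by total ParB signal in each lane and compare replicate cultures with similar expression. A reproducible decrease indicates that the interface is weakened or rearranged.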